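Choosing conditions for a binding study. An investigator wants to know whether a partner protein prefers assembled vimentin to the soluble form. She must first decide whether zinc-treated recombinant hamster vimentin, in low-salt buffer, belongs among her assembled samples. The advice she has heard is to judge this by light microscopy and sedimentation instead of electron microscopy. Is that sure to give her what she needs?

For detecting assembly, yes, although neither measurement resolves internal packing. Zinc makes this protein associate reversibly and form long, thick fibres on glass, while negative-stain grids stay misleadingly sparse.

Combine 5 µL each of 10 µM vimentin and 5 mM ZnCl2 on a slide. Cover, wait 15 minutes at room temperature and view unwashed by differential interference contrast. Also incubate protein for an hour with 500 µM ZnCl2, centrifuge (100,000 g, 30 minutes, 4 °C) and compare pellet with supernatant. She should expect pelleted vimentin and include the condition as zinc-associated protein.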